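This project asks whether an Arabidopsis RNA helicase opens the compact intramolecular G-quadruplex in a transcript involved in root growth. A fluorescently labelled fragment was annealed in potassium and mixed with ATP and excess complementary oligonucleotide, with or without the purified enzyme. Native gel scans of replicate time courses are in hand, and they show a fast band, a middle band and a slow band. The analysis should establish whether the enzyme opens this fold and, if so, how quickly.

The primary outcome will be loss of the intramolecular band as a share of its whole lane. Duplex yield is unsuitable because G-rich RNA can also assemble into intermolecular quadruplexes, and both forms end up as the same duplex. An enzyme that dismantles only the assemblies could generate abundant product without opening the fold of interest. Subtracting the enzyme-free control would not correct this.

1. We will assign bands using folded RNA alone, a duplex marker and RNA annealed in lithium. The expected order, fastest first, is intramolecular quadruplex (M), duplex (D) and intermolecular quadruplex (H). H should diminish in lithium, and a slow band present without protein cannot be an enzyme complex.

2. We will quantify every lane, including time zero and controls. The total will be T = M + D + H, plus any further RNA species, giving m = M/T, d = D/T and h = H/T.

3. We will plot all three fractions against time, with and without enzyme.

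4. We will calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0), and intermolecular unfolding as 1 − h(t)/h(0).

5. We will credit the enzyme with opening the fold only if m declines across replicates, and by more than with oligonucleotide alone. A flat m will be reported as no detectable intramolecular unfolding, whatever the duplex yield, and will prompt an activity check on a less stable, two-tetrad quadruplex.

6. We will fit each declining fraction to f(t) = c + A·exp(−kt) and report its apparent rate beside its starting abundance.

7. We will identify the source of the duplex by comparing the size and rate of its gain with the separate losses in m and h.

Selective unfolding has been little studied, so we assume neither outcome for this enzyme. The assay misses openings that reverse before capture, and shows only net changes if the folded forms interconvert.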